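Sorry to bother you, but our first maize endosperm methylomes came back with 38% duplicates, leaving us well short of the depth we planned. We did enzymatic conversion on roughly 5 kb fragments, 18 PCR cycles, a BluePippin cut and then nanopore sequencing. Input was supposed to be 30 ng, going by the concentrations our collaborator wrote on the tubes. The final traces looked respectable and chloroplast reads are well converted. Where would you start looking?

I'd start by measuring your collaborator's DNA with a Qubit dsDNA assay. That duplicate rate suggests too few molecules entered PCR, and if the labels came from a NanoDrop, RNA and endosperm carryover could have inflated them severalfold. Eighteen cycles can give a respectable trace from very little, and good conversion says nothing about complexity.

- If the concentration is low, repeat with a measured 30 ng, or nearer 100 ng if available. Clean up viscous or cloudy stocks first, as starch interferes with enzymes and beads.

- If it is right, check integrity on a genomic trace. Degraded or nicked DNA supplies few intact 5 kb strands, and needs a gentler extraction or shorter inserts. Nicks won't show on the trace, so compare long PCR against good leaf DNA too.

- If the DNA is sound, look for losses in the prep by running that leaf DNA alongside and comparing adaptor-primed qPCR after ligation and conversion. Use fresh ligation reagents if the first is poor, and longer, warm elutions without overdrying the beads if the second is.

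- The usual denaturation in 20% formamide at 85 °C can also cost long molecules, probably through heat damage. Try 6.6 µL oxidised DNA plus 13.4 µL formamide at 80 °C for 10 minutes, then chill and deaminate directly in 100 µL. Compare yield and conversion with your current method on a split sample at equal cycles.

- Compare traces from before and after the BluePippin. If the cut removed most of the library, lower it to around 3 kb to keep more distinct molecules.

It is also worth checking that duplicates were called using both alignment ends on confidently mapped nuclear reads, since maize repeats and short-read tools can inflate the figure.

For the repeat, set the cycle number with a small qPCR side reaction and stop before the plateau. Subsample your existing reads to see whether unique coverage is still climbing. A top-up may close a small gap, but for a large shortfall I'd make fresh libraries and merge the data after deduplicating each separately.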